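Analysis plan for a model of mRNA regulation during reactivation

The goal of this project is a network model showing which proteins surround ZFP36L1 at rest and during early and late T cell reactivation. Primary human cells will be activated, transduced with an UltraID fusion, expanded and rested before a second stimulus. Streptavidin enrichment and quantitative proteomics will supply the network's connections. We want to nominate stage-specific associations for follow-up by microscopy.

The model depends above all on adequate labeling. We will not adopt the standard pulse of 50 µM biotin for 10 minutes, which labels FLYRD18 cells but gives no clear labeling in expanded human T cells. Endogenous demand for biotin, limited ligase or slow entry may be responsible. The steps below apply regardless.

1. We will confirm expression of the bait and of UltraID-GFP, a control that gives more specific bands than free UltraID. Missing expression will be corrected at the construct or transduction stage.
2. Cells will remain in medium with about 50 nM biotin. This is workable, although not shown to outperform biotin-free medium. Transduced cultures without added biotin will capture any resulting background.
3. Reference cultures, both rested and reactivated, will receive 500 µM biotin from a DMSO stock for 16 hours at 37°C. This works for ZFP36L1 in both states. Controls will be matched for solvent and activation.
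4. Overnight labeling merges early and late events, so each stage will have its own cultures, labeled for 2 to 3 hours at 500 µM. That dose is a starting choice, as the optimum and the minimum time remain open.
5. Before any reduction in exposure, we will compare 50 and 500 µM for 10 minutes, 2 hours and 16 hours, harvesting at one activation state. The streptavidin blot will include a cell line with the same construct given the standard pulse. We will accept the lowest dose and shortest time clearly above solvent-only transduced and untransduced cells, with unchanged viability. If nothing labels, we will examine expression, construct and detection. This comparison cannot identify the cause.
6. Each protein will be compared with its donor- and stage-matched GFP control. Short windows yield usable data with only slight overall separation, so modest separation alone will not disqualify samples.

We will build the overall network from the 16-hour cultures and nominate stage-specific candidates from the short windows.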